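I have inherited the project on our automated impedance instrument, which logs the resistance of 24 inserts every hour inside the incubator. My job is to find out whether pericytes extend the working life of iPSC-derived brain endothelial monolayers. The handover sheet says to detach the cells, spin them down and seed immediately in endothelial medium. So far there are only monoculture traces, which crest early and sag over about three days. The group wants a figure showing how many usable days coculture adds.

Before I count added days, I need to know why the controls sag. The sheet lists no ROCK inhibitor, perhaps because nothing is thawed. But fresh cells also spread better with it, and leaving it out can cost half the peak and bring on an early decline. Pericytes can offset poor plating, so I might credit them with days that proper seeding would have supplied. Hourly sampling would only draw that misleading gap more precisely.

I will therefore seed with 10 µM Y-27632, exchange the upper and lower medium at 24 hours to remove it, and then transfer inserts over pericytes. Everything stays in endothelial medium.

I cannot assume our line responds this way, as the evidence is slim. I have room for untreated inserts too, alone and with pericytes. Four conditions in duplicate take eight positions plus blanks, and I will repeat them over three differentiations.

For each week-long trace, I will plot blank-corrected resistance times area. If pericytes merely bring untreated cells up to the treated monoculture curve, I will call it rescue. Only an advantage beyond that curve counts as further improvement.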